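Neutralization tests are meant to show how many viral strains an antibody acts against. A strain usually counts if infection is halved. Some HIV antibodies, however, level off below that mark on many strains. Their real activity is scored as none, and adding more antibody changes nothing.

Cell biologists meet something similar when counting mammary progenitors by the visible structures that single cells grow in gel. Progenitors that make tiny clones leave wells looking empty, so a population of modest growers seems poor in progenitors. Replating the wells reveals them.

Both rules suit conspicuous positives, and their mistakes pile up among the rest.

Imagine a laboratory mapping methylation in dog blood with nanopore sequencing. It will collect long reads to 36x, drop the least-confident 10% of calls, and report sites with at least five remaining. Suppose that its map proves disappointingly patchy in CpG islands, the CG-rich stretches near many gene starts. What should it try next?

Five confident calls is another fixed bar that some real cases may rarely clear. A blank site resembles the empty-looking well, and buying more reads may be like adding antibody, although the likeness is only in the logic. The laboratory could pay twice and still have a map that overstates methylation.

Limited human evidence indicates that this filter can remove about a tenth of island sites at 36x, apparently mainly unmethylated ones. The software probably finds them ambiguous in almost every read.

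Whether dogs share the problem requires a count, which average depth cannot replace. For islands, promoters and bands of GC content, separate sites that never had five calls from those pushed below five by filtering. If the second group dominates, try a looser threshold or another caller, checking the recovered sites against bisulfite sequencing, an independent chemical method.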